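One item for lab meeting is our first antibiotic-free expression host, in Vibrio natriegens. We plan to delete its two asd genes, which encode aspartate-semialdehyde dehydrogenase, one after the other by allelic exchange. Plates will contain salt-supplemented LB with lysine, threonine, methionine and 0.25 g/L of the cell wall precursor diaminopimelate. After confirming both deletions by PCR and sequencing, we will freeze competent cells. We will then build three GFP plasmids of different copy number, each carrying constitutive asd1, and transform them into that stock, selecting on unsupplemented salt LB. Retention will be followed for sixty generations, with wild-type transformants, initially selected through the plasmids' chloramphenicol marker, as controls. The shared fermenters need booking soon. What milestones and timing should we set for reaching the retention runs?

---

With an organism this fast, I am tempted to allow a week per deletion and book for week five. But that assumes the double mutant can be isolated, grown, made competent and revived while living entirely on supplied diaminopimelate.

Could the supplement run out? It is about 1.3 mM, and at roughly 30 micromoles per gram of dry cells, even a dense flask needs only around 0.1 mM. Supply is ample, and the other three products of the pathway are covered. Nor should plain salt LB undermine selection, since it has essentially no diaminopimelate.

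Delivery worries me more. I know E. coli mutants import enough, but I cannot assume that for V. natriegens. Doubling every fifteen minutes or less, it needs wall precursor about twice as fast, probably through a transporter meant for something else, such as cystine. Rich medium keeps mass increasing even when wall synthesis lags, so a shortfall could cause lysis instead of slower growth. The first deletion would hide this because the other gene still works. The second might yield only wild-type resolvants, or fragile cells that die during washing, freezing and electroporation. That is a risk I cannot size well, yet everything downstream depends on that stock.

Do I need the empty double mutant at all? The retention runs only require double mutants carrying plasmids. If the plasmids go in before the last deletion, the cells always make their own precursor, and chloramphenicol already provides selection, assuming the exchange vector uses another marker. Deleting asd1 first also means that the final exchange targets a locus the plasmids do not carry. The price is three parallel second deletions, which seems cheap.

So I will propose reordering the work. Weeks one to three cover building the plasmids and deleting asd1. In week four, we transform the single mutant and wild type. Weeks five and six cover deleting the second gene in each plasmid-bearing mutant, and week seven covers sequencing, confirming antibiotic-free growth and freezing. Leaving a week for slippage, I am reasonably comfortable booking the fermenters for week nine.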